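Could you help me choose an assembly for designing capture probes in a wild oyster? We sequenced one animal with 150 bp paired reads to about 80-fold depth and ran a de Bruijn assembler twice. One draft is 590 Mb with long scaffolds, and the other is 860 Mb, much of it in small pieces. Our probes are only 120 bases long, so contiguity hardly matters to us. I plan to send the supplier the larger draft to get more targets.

The same reads gave you an extra 270 Mb just when the assembly fell apart. Wild oysters are highly heterozygous, so that surplus is probably alleles assembled separately. Such a draft can be half again too long and still lack real sequence. You would buy redundant probes while missing targets.

Before ordering, estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Map the reads to each draft, remove duplicates, call variants, and divide SNP count by sequence length. This is the deciding check. Where each allele has its own contig, its reads match it, so SNPs vanish and depth falls. Excess length with heterozygosity well below the k-mer estimate indicates expansion.

Also total each draft at 200 bp and 1 kb cutoffs. A steep drop is a warning, and discarding the small pieces will not restore what is missing.

Design from the contiguous draft if it matches both estimates. Otherwise, reassemble with neighboring k-mer settings. Inspect targets with unusually high depth and heterozygosity, since they may be merged paralogs.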